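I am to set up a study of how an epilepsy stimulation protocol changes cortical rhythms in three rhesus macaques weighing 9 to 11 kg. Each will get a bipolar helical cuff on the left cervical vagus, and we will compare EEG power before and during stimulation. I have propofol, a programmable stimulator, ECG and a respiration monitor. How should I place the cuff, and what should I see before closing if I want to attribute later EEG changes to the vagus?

If I simply cuffed whatever looked like one nerve, I might report a vagal effect on the cortex while stimulating two nerves. On the left in rhesus macaques, the sympathetic trunk usually travels beside the vagus, and in a minority of animals they merge. A cuff can drive anything it encloses. There is also thin evidence that including a presumed sympathetic branch can raise heart rate.

Why would the rate rise? Sympathetic fibers speed the heart, so stimulating them is one possibility. A reflex from vagal sensory fibers, changing with cuff position, is another. I needn't choose between them, because either way a rise sends me back to the cuff.

The dissection matters most, so I will plan around it.

1. I will free about 3 cm of vagus and follow the trunk along all of it, suspecting a merger wherever I lose it.
2. I will separate a distinct trunk by ordinary microsurgical dissection, leaving the epineurium intact. Only if the nerves are merged will I delicately open their shared sheath, since that risks injuring the fiber bundles.
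3. I will seat a cuff of 2 mm inner diameter, which suits animals of this weight, with the trunk outside every coil.
4. With the animal breathing spontaneously under propofol, I will give 30-second biphasic trains at 30 Hz and 100 µs per phase, with at least 30 seconds of rest between them. I will raise the current in steps within 0.2–2 mA until breathing slows.
5. From about 1 mA, I expect respiratory rate to fall by roughly half, starting some 15 seconds into the train. Heart rate should barely move, so I won't wait for bradycardia.

Slower breathing and a steady pulse cannot prove that the trunk is excluded, which is why I will look at each coil directly. If heart rate climbs, I will search for enclosed sympathetic tissue, reseat the cuff and retest before we close.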